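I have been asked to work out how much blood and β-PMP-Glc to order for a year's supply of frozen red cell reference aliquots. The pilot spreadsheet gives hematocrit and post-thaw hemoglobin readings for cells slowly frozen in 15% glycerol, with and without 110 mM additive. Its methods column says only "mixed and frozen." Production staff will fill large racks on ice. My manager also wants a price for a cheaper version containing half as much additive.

Ordinarily I would divide demand by pilot recovery and give the half dose half the benefit, but both calculations could leave us short. This glucoside helps after 5–10 minutes at room temperature. Kept on ice or frozen at once, it can leave recovery 10–20 points below plain glycerol, so our production line could be paying to lose cells. At 55 mM it can also underperform glycerol alone. I need yields from defined handling before I order anything.

First, I will ask how the pilot tubes were held. I will then run warm and iced holds of 0, 5, 10 and 30 minutes, each paired with glycerol alone. Ten minutes on the bench is my starting candidate. Additions must be staggered, because a rack that takes half an hour to fill could carry its first tubes past the optimum.

Second, I will freeze a dose series spanning 110 mM and including 55 mM, so that the cheap option has its own measured yield.

Third, I will seed ice at −5°C, wait five minutes, and ramp at 1°C/min to −40 or −50°C before moving to −80°C. Moving early favors the control. Spare tubes thawed before the move will show where losses arise.

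Fourth, after thawing at 37°C, I will compute percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction. That decides the condition, since unfrozen hemolysis and ice assays can both look reassuring for a harmful treatment. I will also check methemoglobin, as intact cells may be oxidized.

Finally, I will divide the cells required by the measured fractional recovery and price the additive for that volume.

The timing has thin support, limited to this compound in small, unwashed samples. I must confirm it at our fill volume and measure any glycerol washout losses separately.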